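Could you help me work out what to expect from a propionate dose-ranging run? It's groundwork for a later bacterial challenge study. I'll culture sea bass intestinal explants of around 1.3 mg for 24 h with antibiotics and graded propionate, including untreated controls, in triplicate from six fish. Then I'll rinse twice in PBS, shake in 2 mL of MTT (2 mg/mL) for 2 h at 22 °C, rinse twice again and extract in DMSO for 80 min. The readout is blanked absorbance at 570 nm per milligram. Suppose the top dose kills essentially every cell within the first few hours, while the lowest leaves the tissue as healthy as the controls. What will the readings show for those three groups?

Let's start with what makes the colour. MTT becomes purple formazan mainly through reduction driven by NADH and NADPH, which cells must keep regenerating. If the top dose kills everything within a few hours, those explants spend roughly another 20 hours leaking cofactors into the medium, and then we rinse them twice. They reach the MTT with very little reducing power.

Could dead tissue still turn as purple as living tissue? Protein thiols and other residual reductants can reduce some MTT, so we should expect a little colour above a reagent blank. But to hide the killing, that washed, unreplenished residue would have to match two hours of active metabolism, which is unlikely. Propionate does not itself reduce MTT, and 22 °C is a normal working temperature for sea bass cells. Even if the dye mostly reaches the outer layers of these roughly millimetre-sized pieces, the living ones should stain well.

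We might also wonder about gut bacteria, since they reduce MTT too. They would need to build up a substantial, active population on the dead tissue despite the antibiotics, and stay attached through the rinses. That would amount to a contaminated culture, and nothing here makes it the expected outcome.

So we should see strong absorbance per milligram in the untreated controls, about the same at the lowest dose, and a much lower reading at the top dose, near the dead-tissue background though probably not zero. Weighing such small pieces will add scatter, but should not obscure that gap. We can express each reading relative to the same fish's controls, and a few deliberately killed explants would show where the floor lies.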